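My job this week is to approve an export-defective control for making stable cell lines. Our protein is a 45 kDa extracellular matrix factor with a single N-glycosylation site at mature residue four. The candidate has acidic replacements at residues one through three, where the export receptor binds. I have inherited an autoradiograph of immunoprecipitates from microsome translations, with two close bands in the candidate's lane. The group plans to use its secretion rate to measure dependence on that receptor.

That plan works only if the motif is all we changed. I could call the upper band glycosylated because the sequon is intact, but it might be precursor. Acidic residues between the cleavage site and a nearby sequon can prevent glycosylation while sparing cleavage. Wild type can be glycosylated even though its receptor binds alongside during translation, so removing the motif need not improve access.

First, I will make three standards. One changes the acceptor asparagine to glutamine, another combines that change with the acidic mutation, and the third combines it with a cleavage-blocking mutation.

Second, I will translate all five constructs with membranes, compare them with and without proteinase K, and interpret only protected bands. Untranslocated precursor can follow membranes into an immunoprecipitate. At 0.11 kDa per residue, its signal peptide could easily mimic a 2–3 kDa glycan.

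Third, I will run everything side by side until the 26 kDa marker leaves the gel.

Fourth, I will assign the bands. If the candidate lies below wild type, level with both the glutamine standard and the double mutant, it is cleaved but unglycosylated. If it lies above the double mutant, it has a glycan. Should those two standards disagree, the uncleaved one will help me separate failed cleavage from a charge effect.

Fifth, I will digest with Endo H. Wild type should fall to about the level of an unglycosylated candidate, which should stay put.

If the glycan is missing, I must confirm that the glutamine standard still binds and is secreted. We would then compare intact and mutant motifs in that background, especially since removing a nearby glycosylation site can itself strengthen receptor crosslinking.

The evidence for this loss is narrow and comes from in vitro work, and labs report mixed outcomes. Some acidic mutants keep their glycan, so I will also check transiently transfected cells before approving anything.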